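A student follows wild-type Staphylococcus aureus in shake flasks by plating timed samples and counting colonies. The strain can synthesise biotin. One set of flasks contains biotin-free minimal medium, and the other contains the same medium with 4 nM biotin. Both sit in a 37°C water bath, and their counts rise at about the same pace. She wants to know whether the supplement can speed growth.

**Do these counts rule out a benefit?**
No. The benefit depends on temperature and can disappear at the optimum, where making biotin need not limit growth.

**What should she change first?**
She should repeat both sets at 30°C, fit ln(CFU/mL) against time during exponential growth, and compare doubling times, calculated as ln2/slope.

**Is faster growth with biotin then guaranteed?**
It is not, as results from other laboratories are mixed. She should check by running 30°C and 37°C baths side by side and reporting each comparison with its temperature and medium.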